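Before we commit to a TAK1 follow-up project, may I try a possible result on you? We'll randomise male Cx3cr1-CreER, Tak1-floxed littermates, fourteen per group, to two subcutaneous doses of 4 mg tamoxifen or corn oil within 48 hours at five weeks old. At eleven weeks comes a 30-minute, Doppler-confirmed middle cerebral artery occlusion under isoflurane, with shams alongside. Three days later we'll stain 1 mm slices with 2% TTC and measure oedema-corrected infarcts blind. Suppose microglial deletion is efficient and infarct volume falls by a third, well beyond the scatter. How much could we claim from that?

Let's start with what TTC sees: working mitochondrial dehydrogenases. Pale tissue is dead, whatever killed it. Infiltrating cells can add some colour by day three, but hiding a third of an infarct is a lot to ask of them, and we have corrected for swelling.

Now suppose TAK1 were irrelevant. Could we still get this result? Only one arm receives tamoxifen, which can protect the brain when present around the time of ischaemia. But we wait six weeks, and it and its active metabolites clear from mice over days to a few weeks, even from an oil depot. Dosing during puberty could leave a hormonal trace, but two doses would have to produce lasting protection comparable to acute treatment. That is unlikely, so without a TAK1 effect we would expect similar infarcts. Both arms also carry the same Cx3cr1 allele, so that cancels.

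Next, which cells lose TAK1? Circulating monocytes recombine initially, but are replaced from largely unrecombined marrow during our wait. Microglia stay deleted, as do long-lived perivascular and meningeal macrophages. Those are a small population, but we cannot separate their contribution here.

So we could reasonably claim that deleting TAK1 in long-lived CX3CR1-positive cells, most probably microglia, reduces three-day infarct volume by about a third in young male mice after transient occlusion. That justifies the follow-up, where tamoxifen-treated CreER mice without floxed alleles would be a useful confirmation. We would not yet have shown lasting functional benefit, protection in females, or that inhibiting TAK1 after a stroke works.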